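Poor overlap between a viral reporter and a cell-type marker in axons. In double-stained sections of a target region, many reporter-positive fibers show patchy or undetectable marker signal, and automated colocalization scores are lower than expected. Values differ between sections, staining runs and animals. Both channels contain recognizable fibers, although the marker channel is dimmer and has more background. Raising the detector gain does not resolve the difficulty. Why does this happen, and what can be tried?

Most likely, the marker is near its detection limit in axons. A viral reporter is abundant and fills the fiber, whereas endogenous markers are often sparse or concentrated in boutons. Small staining differences then push fibers above or below threshold, and gain amplifies background along with signal.

First check overlap in cell bodies at the injection site. Good overlap there points to axonal detection or analysis, though it doesn't identify every fiber. I'd consider the causes in this order:

- The marker staining may be too weak. Titrate the primary, incubate for 48 to 72 hours at 4°C with 0.3% Triton, wash thoroughly and use a bright far-red secondary. If necessary, add tyramide amplification, with a no-primary control.
- Fixation or penetration may vary. Signal confined to the surfaces of a z-stack indicates poor penetration, so cut at 20 to 30 microns or analyze a fixed shallow depth. Standardize postfixation, and test citrate retrieval (pH 6, 80°C, 20 to 30 minutes), immunostaining the reporter because heat can quench it.
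- The score may be unsuitable. Pixel correlations penalize a patchy marker within a continuous fiber. Segment axons using the reporter, then score segments or boutons against local background. Rotate one channel by 90 degrees to estimate chance overlap.
- Some fibers may truly lack the marker. Cre-dependent viruses, including FLEX, can leak and label a small minority of axons from other cell types, even when most cell bodies look right. Suspect this if cell bodies are negative too, or if fibers stay negative through successive confocal planes beside well-stained axons at the same depth. Check the injection site and target in an injected Cre-negative animal, and lower the titer if it leaks.

For the next run, compare three primary dilutions, with and without retrieval, on adjacent sections that include a region rich in marker-positive axons. Then stain all animals together under the best condition. Scan sequentially with a high-NA objective and line averaging, keep settings fixed, and treat the animal as the replicate.

If axonal staining stays unreliable, check identity at the cell bodies by immunostaining or in situ hybridization (often better for peptides), and report axonal overlap as a likely underestimate, with reporter-only fibers listed separately as unconfirmed. Before claiming a sparse or unexpected projection, confirm the axons themselves with a second marker.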